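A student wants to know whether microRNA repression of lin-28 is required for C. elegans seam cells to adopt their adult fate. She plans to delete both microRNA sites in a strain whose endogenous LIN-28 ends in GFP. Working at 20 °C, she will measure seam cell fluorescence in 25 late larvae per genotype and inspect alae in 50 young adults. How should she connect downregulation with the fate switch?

Fluorescence arises from the amount of fusion protein in a cell, whereas fate responds to LIN-28 activity. The GFP strain has slightly less net activity than wild type, despite its normal appearance and normal western blots. Deleting both sites raises its late larval signal some four- to fivefold with no evident defect, yet the same deletion retards untagged worms. The likeliest reason is that the fusion is a weaker protein, for which a moderate excess is too little to postpone the adult fate.

The experiment therefore needs four strains: both parents and the identical deletion in each. Calculate expression as background-subtracted fluorescence in the tagged mutant divided by that in the tagged parent, using seam cells of the same stage. Score alae blind in the untagged pair. Use RT-qPCR to confirm a similar mRNA increase in both backgrounds, and compare the parents for let-7, which LIN-28 directly represses. Even a rise of less than twofold deserves attention.

The student should add the untagged deletion and rest her conclusion about the fate switch on it.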